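The inhibitor PR-957 is used to measure how much of a tissue's proteasome activity comes from one subunit, β5i. A minimal dose set on sensitive proteasomes leaves another β5i-containing subtype partly active, so the share reads low. A dose calibrated on the readiest responder need not suffice for the rest.

**Worked case**

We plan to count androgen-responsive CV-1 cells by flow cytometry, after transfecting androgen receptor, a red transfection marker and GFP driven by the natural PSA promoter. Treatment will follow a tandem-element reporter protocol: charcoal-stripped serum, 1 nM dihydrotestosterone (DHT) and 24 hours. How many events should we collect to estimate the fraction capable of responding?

Here the tandem reporter corresponds to the sensitive proteasome, and PSA possibly to the reluctant subtype. Capable cells could remain dark, and collecting more events would only make an underestimate more precise.

Receptor affinity does not fix a reporter's dose response, which can be steep and depends heavily on the promoter. In COS-7 luciferase assays, 1 nM DHT can drive tandem elements well while scarcely affecting PSA, which responds strongly at 10 nM. Findings elsewhere are mixed, so this needs testing in CV-1 cells.

Run both promoters with vehicle and 1, 3, 10, 30 and 100 nM, including receptor-free controls. Choose a dose at which the PSA-positive fraction levels off, and calculate the event count from that fraction.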